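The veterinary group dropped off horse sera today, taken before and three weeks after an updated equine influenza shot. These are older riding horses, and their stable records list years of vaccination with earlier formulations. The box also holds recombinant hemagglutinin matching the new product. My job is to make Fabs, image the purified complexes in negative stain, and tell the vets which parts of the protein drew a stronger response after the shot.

A Fab appears in these images only if it stays bound through purification, whereas memory B cells can be recalled by weak, multivalent contact. Some boosted Fabs might therefore fall off the new hemagglutinin yet hold on to an earlier one. I will choose older strains from the stable records and map both bleeds separately on each, alongside the new protein. Any site rising above its own antigen's baseline joins my list. Evidence for such misses is sparse, so I will check the additions by competition with paired sera.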